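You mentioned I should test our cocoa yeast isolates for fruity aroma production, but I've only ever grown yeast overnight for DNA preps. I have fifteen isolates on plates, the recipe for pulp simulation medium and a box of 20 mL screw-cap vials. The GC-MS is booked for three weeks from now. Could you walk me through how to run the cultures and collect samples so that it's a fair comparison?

Grow every isolate in triplicate from the same starting cell density, in one batch of medium, and harvest them identically. Practise with two isolates this week, run everything next week, and keep the third week spare.

Start three overnight cultures per isolate from separate colonies, in YPD at 30 °C. Wash the cells and inoculate 10 mL of pulp medium per sterile vial at a million cells/mL. Count them if possible, since OD misleads across species. Include three uninoculated vials and, ideally, a known aromatic strain.

Incubate at 30 °C without shaking, in random positions, with every cap loosened a quarter turn, because differences in air supply strongly affect esters. Weigh daily to follow fermentation. Harvest at 72 hours, or when your practice run levelled off, and note slow isolates so that you don't mistake them for poor producers.

Tighten the caps, chill, and spin cold in closed tubes. Put 5 mL of supernatant into a headspace vial with 1.5 g of salt, seal and freeze at −20 °C, keeping the rest as backup. Work quickly, as esters evaporate.

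Ask the GC-MS operator now about headspace SPME, vial type, an internal standard such as 2-octanol, and time for about sixty randomised runs. Compare isoamyl acetate, phenylethyl acetate and ethyl hexanoate relative to that standard, and watch for excess ethyl acetate, which smells of solvent.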